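Someone mapping a protein's binding sites in yeast would naturally assume that no signal means no binding. But the signal consists of cuts made in nearby DNA by an attached nuclease. Trimming the linker between the two can abolish those cuts, probably by leaving the DNA out of range.

My other reading was on kidney cells in perfused chips, where injury is inferred from release of the protein KIM-1. A positive control can raise it nicely while a test compound kills cells with no rise at all, possibly because the cells shed less of it.

In both methods, a further step lies between the event and its report, and silence may mean only that this step didn't happen.

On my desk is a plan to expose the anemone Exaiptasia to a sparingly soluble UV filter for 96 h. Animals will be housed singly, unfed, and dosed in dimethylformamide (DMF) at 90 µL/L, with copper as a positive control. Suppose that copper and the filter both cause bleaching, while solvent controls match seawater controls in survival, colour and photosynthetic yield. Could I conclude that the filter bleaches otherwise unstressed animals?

Stress is my event, and bleaching is my equivalent of cutting or shedding. Copper, like the kidney control, would prove only that its own kind of injury gets reported. I could say that the filter causes bleaching in the presence of DMF, but “otherwise unstressed” might be too generous.

I have a specific reason for doubt. The coral Montipora digitata can eject its digestive filaments below the standard 100 µL/L of DMF, with survival, tissue, colour and yield apparently untouched at 1,500 µL/L. No mechanism is known, and anemones may differ.

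To find out, I'll compare both controls under a stereomicroscope for extruded threads and deep retraction. An excess in DMF would mark the results as potentially confounded. For the definitive test I'll omit solvent, stirring excess filter in seawater in glass for 48 h, settling it for an hour, diluting the central 80%, and measuring what the animals receive.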